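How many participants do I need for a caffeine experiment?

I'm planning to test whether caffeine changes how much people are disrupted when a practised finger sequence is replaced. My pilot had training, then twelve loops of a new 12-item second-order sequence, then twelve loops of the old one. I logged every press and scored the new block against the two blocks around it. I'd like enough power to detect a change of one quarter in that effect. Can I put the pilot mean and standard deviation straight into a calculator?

Twelve loops of the replacement sequence give people plenty of time to adapt, since predictions start moving within two or three. Your baseline also includes the loops spent settling back into the old sequence. The pilot mean is therefore probably too small, and you would be powering for an outcome on which faster adaptation looks like less disruption.

Rescore first. Commit to trials 3–26 as your early window, then graph median correct reaction time for each loop. For initial cost, subtract the median of the last training loops from the early transfer median. If breaks affect speed, subtract trials 3–26 of the last training block instead. For adaptation, subtract the final 24 transfer trials' median from the early median, then remove the equivalent training difference. Treat the return block separately as recovery.

Give the calculator one quarter of the mean initial cost and that score's own standard deviation. Shorter windows are noisier, so the required sample may not fall. They also haven't been validated for reaction times, so keep whole-block scoring if your transfer graph is flat.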